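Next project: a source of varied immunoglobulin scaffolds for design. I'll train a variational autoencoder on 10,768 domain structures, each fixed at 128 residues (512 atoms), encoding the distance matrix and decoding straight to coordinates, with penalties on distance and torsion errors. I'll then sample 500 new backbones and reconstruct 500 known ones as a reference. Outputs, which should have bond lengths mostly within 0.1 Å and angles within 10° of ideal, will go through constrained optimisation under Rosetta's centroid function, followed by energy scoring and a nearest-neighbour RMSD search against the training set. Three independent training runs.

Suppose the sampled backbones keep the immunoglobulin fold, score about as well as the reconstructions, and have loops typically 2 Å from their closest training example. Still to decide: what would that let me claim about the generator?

One concern is that Rosetta could be repairing poor outputs and supplying the good scores. However, the raw geometry should already be close to ideal, and constrained optimisation is unlikely to build an immunoglobulin fold from a bad backbone. Reconstructions receive the same treatment, making the comparison fair. Small displacements during refinement would confirm this.

Another is that the 2 Å loop differences could be decoder error around memorised examples. That would require reconstructions to drift about as far from their own originals. With local geometry this good and a single conserved fold to learn, smaller errors seem more likely, and the 500 reconstructions measure that baseline directly. Both sets should use the same alignment and loop definitions, against the 128-residue training structures.

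If the result holds across the three runs and reconstruction error is clearly below 2 Å, the supported claim is that the generator, with light refinement, produces plausible immunoglobulin backbones whose loops differ from its training examples and whose centroid energies match those of reconstructed known domains. Pairwise distances among samples would quantify their variety. These are reasonable candidate scaffolds, while showing that sequences can fold into them requires sequence design, full-atom assessment and experiment.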